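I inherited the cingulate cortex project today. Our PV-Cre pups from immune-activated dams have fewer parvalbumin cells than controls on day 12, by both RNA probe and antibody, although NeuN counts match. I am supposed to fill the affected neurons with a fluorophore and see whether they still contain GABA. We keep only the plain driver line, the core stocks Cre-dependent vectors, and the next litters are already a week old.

I notice that nobody has stained for Cre, which is what the virus actually needs. Cells that only just lost parvalbumin RNA and protein may still have it, so I may not need a reporter cross. I'll co-stain Cre and parvalbumin in both groups on day 12, my injection age. If treated pups have more Cre-positive, parvalbumin-negative cells and unchanged Cre totals, I'll inject a fast herpes simplex vector at that age and collect three days later, keeping marker-negative labeled cells. Retention is poorly characterized, so any delay means staining again.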